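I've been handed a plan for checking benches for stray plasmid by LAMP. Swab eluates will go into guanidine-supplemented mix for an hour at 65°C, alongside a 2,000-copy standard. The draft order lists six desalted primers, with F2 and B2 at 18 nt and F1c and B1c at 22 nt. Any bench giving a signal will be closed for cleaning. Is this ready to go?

Two of those lengths belong to hairpin stems, although they follow a convention based on free duplexes. A strand pairing with itself probably needs less sequence to stay closed, and whatever is left over may feed primer-to-primer reactions.

For us, that could mean FIP and BIP making product without any plasmid. In a contamination survey I'd readily believe that signal, and we would keep scrubbing clean benches.

I'll amend the order first. Taking F1c and B1c down to 12-17 nt often cleans up or accelerates LAMP, but no single length suits every set. I want four pairs, with both stems cut from the 5′ end to around 17, 15-16, 14 and 12 nt, and all other sequences untouched. Each gets replicate standards and blanks for 90 minutes. I'll accept a slightly slower pair if its worst blank is cleaner, then confirm it with about 20 unused swabs and plasmid diluted into swab eluate.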